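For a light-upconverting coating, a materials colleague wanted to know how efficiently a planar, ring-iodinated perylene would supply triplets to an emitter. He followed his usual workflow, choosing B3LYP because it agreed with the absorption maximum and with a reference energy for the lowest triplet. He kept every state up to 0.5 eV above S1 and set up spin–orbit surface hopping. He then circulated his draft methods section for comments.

The energy cutoff is the first thing to change. It probably retains only weakly coupled ππ* states. Their powerful spin–orbit partners, excitations from the iodine lone pair into π*, can sit around 2 eV above S1 and still contribute, since their couplings reach hundreds of cm⁻¹ or more.

Simply widening the window is not enough. With little exact exchange, B3LYP can underestimate these charge-transfer energies by upwards of 1 eV, exaggerating an admixture that varies as the square of coupling over gap. Neither of his checks would reveal this.

He should extend an ADC(2) calculation in both spin manifolds until the lone-pair and C–I σ* excitations emerge. Next he should compare functionals by orbital character in the same basis, including hybrids near 50% exchange, and eliminate those that place these states much too low. An S1 overshoot of roughly 0.4 eV is a tolerable price. The new cutoff should enclose the strongly coupled states.

Support for this approach comes from a narrow set of BODIPY dyes, so he should confirm in his own coupling table which states matter for perylene.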